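A stripe assay is meant to show which neurons respond to a guidance protein painted in bands on a coverslip. Yet the standard dose can drive one cell type away while another ignores it, accumulating on the bands only at about five times that dose. Thresholds vary, so one setting can disguise a difference of degree as one of kind.

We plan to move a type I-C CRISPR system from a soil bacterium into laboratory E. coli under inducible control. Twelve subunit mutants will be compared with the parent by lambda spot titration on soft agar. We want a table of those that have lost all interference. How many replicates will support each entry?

Look first at what is being replicated: a single challenge, suited to the strongest strain. Repetition reduces scatter but cannot recover a response that the challenge erases.

| Stripes | CRISPR test |
|---|---|
| Repelled neurons | Parent system |
| Seemingly indifferent neurons | Weakened mutants |
| Standard dose | Phage challenge |
| Higher dose | A different assay, not more phage |

The table of dead mutants may therefore be too long. In type I-E, plaques can conceal residual interference entirely, probably through repeated infection cycles. For I-C, check this with a known weakened control.

Put the replicates into transformation:

- Prepare at least three independent competent batches per strain, induced beforehand, including parent and no-spacer strains.
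- Give each batch target, escape-mutant and empty plasmids. The last two should transform alike.
- Calculate log10(empty/target efficiency), minus the no-spacer value.
- List a mutant as undetectable only when its confidence interval includes zero and excludes about 0.5, a provisional margin. Add batches for ambiguous cases.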